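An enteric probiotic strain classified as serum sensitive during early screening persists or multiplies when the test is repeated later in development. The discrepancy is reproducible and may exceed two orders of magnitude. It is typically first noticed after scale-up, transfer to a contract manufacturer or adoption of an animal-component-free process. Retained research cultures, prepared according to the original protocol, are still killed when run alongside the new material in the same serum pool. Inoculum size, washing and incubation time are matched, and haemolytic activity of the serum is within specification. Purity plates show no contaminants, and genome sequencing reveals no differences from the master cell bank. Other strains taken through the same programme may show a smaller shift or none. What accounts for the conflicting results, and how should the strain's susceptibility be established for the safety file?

The most likely cause is a reversible change in the cell surface produced by the new growth conditions. Check first whether production moved from rich broth to a defined medium, since some E. coli that are killed after growth in LB multiply in serum after growth in glucose minimal medium. Carbon source, magnesium, pH, aeration and harvest phase can alter capsule and LPS, and hence complement killing, without any mutation. Plant peptones also deserve attention because they supply sugars that the original medium may lack. In a strain with a galE defect, for example, available galactose can restore complete LPS. Strains differ in their surface structures, so they shift by different amounts.

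A crossover is the quickest test. Grow the master bank in both media, harvest at matched phases, and subculture production material back into the original medium. Susceptibility that follows the medium confirms the explanation, and LPS gels and capsule measurements help identify the change. If it does not, examine fermenter conditions, then formulation and clumping. A sensitive marker strain added to the same reaction will reveal complement inhibition by carried-over material.

For the safety file, test at least three production lots as administered, alongside research cultures. For E. coli and its relatives, add cells grown in M9 with 0.4% glucose, which may reflect the gut better than rich broth, even with bile or without oxygen. That match is uncertain, so confirm where feasible with uncultured faecal cells from monocolonised mice. Use at least 50% pooled human serum, heat-inactivated serum, and sensitive and resistant controls verified in each medium, with counts over three hours.

Report each result with its culture conditions, base the risk assessment on the most resistant relevant state, and retest after process changes. An unqualified claim of serum sensitivity is no longer supportable.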